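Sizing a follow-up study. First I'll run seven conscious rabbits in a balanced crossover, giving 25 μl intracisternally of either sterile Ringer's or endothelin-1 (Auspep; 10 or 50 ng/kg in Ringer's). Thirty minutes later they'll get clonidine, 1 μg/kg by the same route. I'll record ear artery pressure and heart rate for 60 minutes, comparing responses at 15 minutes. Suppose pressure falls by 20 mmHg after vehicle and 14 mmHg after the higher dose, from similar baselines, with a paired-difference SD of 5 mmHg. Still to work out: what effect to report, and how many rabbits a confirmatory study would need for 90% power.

The first consideration is whether the peptide reaches the animal, since endothelin-1 in protein-free Ringer's can adsorb to tubes, syringes and catheters. For a rabbit of roughly 2.5 kg, the higher dose is 125 ng in 25 μl, or about 2 μM. Losses at that concentration are likely to be partial, and they would reduce the delivered dose without creating a difference from vehicle. Keeping the preparation, tubing and flush identical makes the estimate transferable to the follow-up.

The injection itself could disturb pressure through its volume, temperature or ions. However, 25 μl is small relative to the cerebrospinal fluid volume, controls receive the same Ringer's, and 30 minutes elapse before clonidine. Endothelin-1 can also constrict brainstem vessels and shift resting pressure, but the similar baselines argue against a shift large enough to explain 6 mmHg. A vascular contribution would affect the mechanistic interpretation while leaving the measured attenuation intact.

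The effect to report is thus a 6 mmHg smaller fall in pressure at 15 minutes after 50 ng/kg, an attenuation of 30%. The standard error is 5/√7, or 1.9 mmHg, giving a 95% confidence interval of about 1.4 to 10.6 mmHg (paired t = 3.2, unadjusted p about 0.02). With a standardised paired effect of 1.2, a two-sided test at 5% needs 10 rabbits completing both vehicle and high-dose sessions for 90% power, so enrolling 12 allows for catheter failures. Because the pilot estimate is imprecise, a smaller target may be worth covering: 5 mmHg needs 13 completers and 4 mmHg needs 19.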